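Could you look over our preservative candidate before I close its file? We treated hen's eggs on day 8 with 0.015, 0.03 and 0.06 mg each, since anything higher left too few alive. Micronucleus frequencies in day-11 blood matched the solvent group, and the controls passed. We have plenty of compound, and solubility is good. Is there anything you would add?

Day-8 embryos can die at doses too low to produce micronuclei, so a negative capped by toxicity below 1 mg/egg may be false. Keep the file open and retest with one day-9 application, which may allow two to ten times the dose. Above all, redo the range-finding, going past 0.6 mg/egg. Run at least three doses up to the new limit, retaining at least 40% viability, with both controls and day-11 sampling. Skip repeated daily dosing, which has no proven detection benefit. Day-9 evidence is still sparse, so let your range-finder show whether tolerance improves.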